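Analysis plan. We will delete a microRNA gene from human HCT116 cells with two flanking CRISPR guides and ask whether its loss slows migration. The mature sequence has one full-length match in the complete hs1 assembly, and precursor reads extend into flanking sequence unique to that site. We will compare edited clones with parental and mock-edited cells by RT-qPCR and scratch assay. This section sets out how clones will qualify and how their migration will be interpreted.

A deletion needs extra interpretation when the microRNA has another candidate source. Human miR-1275 and miR-4466, for example, are annotated on chromosome 6 but also match transcribed ribosomal DNA, most of which is absent from hg38. That does not establish that the repeats yield mature RNA, and removing the annotated miR-1275 gene eliminates its RT-qPCR signal in MCF-7 cells. Findings vary between laboratories, so such microRNAs need checking in the cells being edited.

Our microRNA has a single match in an assembly that includes those repeats, and its precursor reads belong to that locus. There is no other candidate source, so the standard deletion design applies.

1. Sequence the edited locus in each clone and confirm that no intact copy remains. Retain at least two independent clones.
2. Harvest these clones, parental cells and mock-edited cells at similar density, using three separate cultures of each. Add an equal amount of spike-in to each lysate before RNA extraction.
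3. Measure the mature microRNA by RT-qPCR, as for any knockout, with a target-free blank on every plate. Require consistent spike-in recovery and a parental signal clearly above the blank.
4. Accept clones whose signal falls to the blank. If a clone retains substantial signal, withhold it and recheck its genotype, its purity and the assay.
5. Scratch confluent monolayers and photograph the same fields immediately and after 24 hours. Calculate closure as the initial gap area minus the final gap area, divided by the initial area. Count cells in parallel wells, since growth also affects closure.
6. Average the fields within each culture. Report each clone's difference from mock-edited cells with a confidence interval, treating independent cultures as replicates.

We will describe accepted clones as knockouts and proceed to the migration comparison without further source mapping.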